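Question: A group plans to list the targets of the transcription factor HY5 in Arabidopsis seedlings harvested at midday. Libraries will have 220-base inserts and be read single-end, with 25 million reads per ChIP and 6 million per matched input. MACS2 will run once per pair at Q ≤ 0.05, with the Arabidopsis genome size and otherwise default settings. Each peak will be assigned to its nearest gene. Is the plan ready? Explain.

Model answer: Every call depends on a background estimate borrowed from a second, sparser measurement. A significance test is only as good as its expectation: where that is set too low, unremarkable values appear exceptional.

Here the input supplies the local expectation, which MACS2 would otherwise draw from the ChIP itself. In liver, adding input can yield several times more peaks, many barely above their surroundings, probably because it understates the ChIP background. Support for this is limited, and seedlings may behave differently. If they behave alike, nearest-gene assignment will turn noise into supposed HY5 targets.

The plan therefore needs a test of the input, since matching alone doesn't guarantee a cleaner list. Fix the fragment length with `--nomodel --extsize 220`, because a short automatic estimate can also inflate counts. Run at `-q 0.05` with and without `-c`, and remove blacklisted regions. A severalfold rise with input is grounds for suspicion.

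Inspect the added peaks apart from the shared ones, whose strength could conceal them. Their summits should stand above the flanking ChIP coverage, and they should carry the HY5 motif more often than matched random regions do. Retain the input if it adds such peaks or mainly removes artifacts. If it mostly adds flat, motif-poor calls, annotate the no-control list after discarding sites with matching input pileups.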